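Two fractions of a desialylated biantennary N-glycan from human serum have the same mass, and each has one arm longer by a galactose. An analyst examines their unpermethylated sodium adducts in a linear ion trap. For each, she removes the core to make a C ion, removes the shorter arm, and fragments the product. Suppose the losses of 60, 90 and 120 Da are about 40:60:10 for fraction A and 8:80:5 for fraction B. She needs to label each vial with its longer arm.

Question 1. The 90 Da loss leads in both spectra. Do both fractions have a longer 3-arm?

Answer. No. A 1→3 assignment requires that loss to be at least five times each of the other two. Fraction B passes. In fraction A it is only 1.5 times the 60 Da loss.

Question 2. Must fraction A then be a mixture?

Answer. No. The 1→6 signature depends on the last cleavage. It is about 5 : 3.5±1 : 1±0.5 when the core leaves last, but about 4 : 6±1 : 1±0.5 when the 3-arm leaves last. Fraction A fits a longer 6-arm for her route. Subtracting the first pattern would wrongly credit about 30% of the cross-ring signal to a 1→3 component.

Question 3. How can she test the label for fraction A?

Answer. She should select the intact glycan again, remove the shorter arm first and the core second, and look for a shift to about 5:3.5:1. That would support the 6-arm, though a minor isomer could still be present. Evidence for the route effect is narrow, so she should also run a known standard both ways.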